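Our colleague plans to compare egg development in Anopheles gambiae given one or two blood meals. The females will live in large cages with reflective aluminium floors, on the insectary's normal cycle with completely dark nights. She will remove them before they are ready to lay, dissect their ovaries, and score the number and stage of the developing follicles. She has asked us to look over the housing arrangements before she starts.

This housing would deserve a second look if she were counting eggs in a dish. In large cages with reflective aluminium floors, An. gambiae often lay on the floor when the dish is unlit overnight, so dish counts can understate production. She would then need to inspect the floor and, if eggs were there, try a dim light on the dish. Her females, however, come out before laying, and everything she scores is still inside the ovaries. Where they would have laid cannot affect that measurement. She should go ahead with normal dark nights.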